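A plant microscopist would naturally assume that fixation suitable for normal liverwort will suit a mutant too. Yet in a mutant lacking a protein of the nuclear lining, routine formaldehyde can erase a fluorescent probe's signal from abundant DNA. The DNA remains, and lighter fixation reveals it. Possibly the crosslinks keep the probe out.

Now consider fixed brain stained for the reporter GFP. Neurons shine, while astrocytes that also make it barely show, probably because fixation conceals the antibody's sites. Heat the sections and the astrocytes emerge. In both cases, we see only what the probe can reach, and mistake the rest for absence.

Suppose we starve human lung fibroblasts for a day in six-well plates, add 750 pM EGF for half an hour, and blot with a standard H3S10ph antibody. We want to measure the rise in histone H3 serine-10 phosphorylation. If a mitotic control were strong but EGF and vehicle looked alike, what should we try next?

Once again, we depend on one probe reaching one site, and covered sites go uncounted. Serine 10 is our DNA or GFP, and dimethylation of neighbouring lysine 9, which blocks many such antibodies, is our fixative. The bright control reassures us no more than those neurons did. As it happens, the detectable EGF response in these cells can fall entirely on dimethylated tails, so we could wrongly call them unresponsive. Laboratories disagree about this, so test it in your cells.

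Heating won't remove a methyl group, so we must change the probe. Take an antibody to the combined mark, H3K9me2S10ph. Spot 0.5 and 1 µg of unmodified, K9me2, S10ph and doubly modified peptides, and require that it bind only the last. Then repeat the experiment with that antibody, conventional H3S10ph and total H3 on parallel blots, reporting each mark separately.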